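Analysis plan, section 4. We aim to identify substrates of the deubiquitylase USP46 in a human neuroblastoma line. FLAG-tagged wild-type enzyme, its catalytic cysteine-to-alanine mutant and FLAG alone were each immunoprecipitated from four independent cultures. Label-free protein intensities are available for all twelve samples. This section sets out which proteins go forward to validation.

We will test wild type against FLAG alone and, separately, mutant against FLAG alone. Any protein enriched twofold at a 5% false discovery rate in either test goes forward. Enrichment in mutant over wild type will not be required, because the alanine mutant can lose substrates, probably when free ubiquitin lodges in its active site. Proteins reproducibly recovered only with wild type therefore remain candidate substrates. Evidence for this blockage is limited, so we will blot the eluates for ubiquitin and prioritise those proteins if strong mutant-specific bands appear at 8–17 kDa.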